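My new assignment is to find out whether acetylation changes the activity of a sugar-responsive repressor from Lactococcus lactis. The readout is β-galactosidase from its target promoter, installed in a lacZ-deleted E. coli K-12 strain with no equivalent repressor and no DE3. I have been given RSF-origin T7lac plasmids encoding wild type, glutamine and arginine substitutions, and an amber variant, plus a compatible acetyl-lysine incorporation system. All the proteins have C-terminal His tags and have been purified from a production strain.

Do I need four new constructs? It would be easy to say so, because the reporter strain lacks T7 polymerase. Yet a high-copy T7lac plasmid can supply regulator-sized amounts of protein in such a host, and IPTG can adjust the amount. Host polymerase may be responsible, though that is unconfirmed. The evidence is too limited to promise success with my protein, but checking is quicker than a week of cloning.

First, I'll introduce each plasmid, and the empty vector, into the reporter strain. I'll keep the incorporation system and supplements the same throughout so that the cultures are comparable.

Second, I'll grow each at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. I want close spacing at the bottom because around 10 µM may be plenty. The zero tube may contain repressor too.

Third, I'll harvest everything at OD600 0.6, probe for the His tag and divide each signal by total protein in its lane. There is no native copy to compare against here, so I'm looking for detectable bands that strengthen with dose.

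Fourth, I'll pick a separate dose for each construct to equalize full-length protein. This matters most for the conclusion, because a scarce repressor would look like an inactive one. Amber suppression is inefficient, so that variant could need the top dose while wild type sits near the bottom. An early amber codon might leave nothing detectable, despite the successful purification. I'll compare only proteins of similar abundance.

Fifth, I'll assay β-galactosidase at the chosen doses, running empty vector at each to catch any effect of IPTG alone. I'll check the glutamine and arginine versions against the acetylated and wild-type proteins before trusting them as mimics.

If the blot is blank or flat, I'll switch to a promoter that E. coli recognizes. If we need the repressor fully off, I'll build a tightly controlled low-copy version.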